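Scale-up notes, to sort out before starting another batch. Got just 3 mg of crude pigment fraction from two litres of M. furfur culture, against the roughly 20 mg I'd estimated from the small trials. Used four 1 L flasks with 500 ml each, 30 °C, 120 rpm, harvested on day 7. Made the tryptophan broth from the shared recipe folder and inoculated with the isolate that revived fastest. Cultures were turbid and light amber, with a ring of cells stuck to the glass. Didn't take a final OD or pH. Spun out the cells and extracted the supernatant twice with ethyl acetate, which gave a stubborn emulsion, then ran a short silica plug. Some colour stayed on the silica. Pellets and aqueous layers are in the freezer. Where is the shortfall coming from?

My best bet is low production, since the cultures were only light amber.

1. The flasks were probably short of oxygen and harvested early. I'll try 200 ml per litre flask at 180 rpm, following colour, OD and pH to day 14.
2. The isolate or recipe may differ from my trials. I'll use the proven producer and check for competing nitrogen, which suppresses pigment. If the broth is just Tween 80 and tryptophan, I'll also test adding glucose and magnesium sulfate, since a separate carbon source and sulfate can boost pigment.
3. The emulsion and silica probably took some. I'll add brine and centrifuge, then strip the silica with 10 to 20% methanol in ethyl acetate.

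First I'll re-extract the frozen aqueous layers, extract the pellets with methanol and compare both with my fraction by TLC. Plenty of pigment means a recovery problem. Otherwise I'll pilot the changes, falling back on many small cultures under the trial conditions.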